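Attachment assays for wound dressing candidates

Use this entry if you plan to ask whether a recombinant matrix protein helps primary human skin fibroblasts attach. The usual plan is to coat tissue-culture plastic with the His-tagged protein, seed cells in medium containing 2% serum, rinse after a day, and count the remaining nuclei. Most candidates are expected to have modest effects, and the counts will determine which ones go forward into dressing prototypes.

The natural first move is to compare coated and uncoated wells and reject anything that ties. That comparison can miss real activity. With sparse, serum-free chick sensory cultures on glass, non-neuronal attachment scarcely responds to the coating dose of the adhesion protein ALCAM, yet follows its density on a nonstick surface. If fibroblasts on plastic act similarly, we would reject useful candidates. Results are not consistent across labs, so check our conditions first.

1. Seed uncoated plastic, bare glass and any underlayer alone. These blanks show how much attachment needs no candidate.
2. Add laminin as a positive control and candidate doses reaching well below 1 µg/mL, since higher doses might already saturate attachment. Count at the normal endpoint.
3. Keep ordinary coating if the candidate clearly differs from its blank and follows dose. If blanks are empty and only laminin works, investigate the candidate's binding and activity.
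4. If blanks equal or beat the candidate and dose barely matters, confirm binding, because absent protein also gives a flat response. Then try the following surface, which works for ALCAM with chick cells.
5. Obtain glass with hexagonally arranged 5 nm gold dots, 29, 54, 70, 86 and 137 nm apart, to set protein density. Electron microscopy can verify the pattern.
6. Cover the glass between dots with polyethylene glycol (PEG). Removing background attachment is what makes the retest informative.
7. Add a thiol-nitrilotriacetic acid linker and load it with nickel, so that the dots capture His tags.
8. Incubate with 1 µg/mL protein in phosphate-buffered saline overnight at 4°C. Remove loose protein with five 15-minute washes, then seed.
9. Check that PEG-only glass stays empty in our serum-containing medium, and include linker-only dots to test dependence on the protein.

Without patterned glass, first try another blocked surface whose protein-free control stays empty. Advance candidates that hold cells where those controls do not.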